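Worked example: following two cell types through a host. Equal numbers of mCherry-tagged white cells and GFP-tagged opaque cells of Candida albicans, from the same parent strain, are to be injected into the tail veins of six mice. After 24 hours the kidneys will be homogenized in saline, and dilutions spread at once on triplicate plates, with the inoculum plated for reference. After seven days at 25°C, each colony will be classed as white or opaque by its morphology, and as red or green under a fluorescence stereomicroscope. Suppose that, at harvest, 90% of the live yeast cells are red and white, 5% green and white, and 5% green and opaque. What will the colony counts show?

Each colony grows from a single viable cell or small clump, and records two things. Its colour marks the lineage injected, because the tag is inherited through a switch, while its morphology reflects the founder's state, because both states are stably inherited at 25°C.

Could unequal plating efficiency or switching on the plate distort the counts? Both types grow readily on ordinary medium, and the plated inoculum would reveal any substantial difference between them. Spontaneous switching at this temperature is rare, roughly one in a thousand divisions or fewer, and usually produces a sector within a recognisable colony. Warmth does convert opaque cells to white, but these samples are spread at once and kept cool. Neither effect should appreciably shift the proportions.

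The plates will therefore show about 90% red white colonies, 5% green white and 5% green opaque, within counting error. Against the 1:1 inoculum, the lineage injected as white is recovered about nine times as often, and about half of the surviving opaque-derived population is now white.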